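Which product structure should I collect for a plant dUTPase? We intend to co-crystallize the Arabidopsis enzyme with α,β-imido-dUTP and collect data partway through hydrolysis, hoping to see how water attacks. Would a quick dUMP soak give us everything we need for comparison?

Best answer: Age identical co-crystals until their omit maps lose the β- and γ-phosphates, and use those as your reference. For Mason-Pfizer monkey virus dUTPase with your analogue, this takes over 4 days. In that system, aged-crystal dUMP fills an extra peak beside the α-phosphorus of partly reacted crystals, whereas soaked dUMP leaves it empty, making a pentacovalent species look necessary. Whether Arabidopsis behaves likewise is unsettled, so check by overlaying your aged structure on any extra peak. Test a substrate-product mixture with that pose before proposing an intermediate.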